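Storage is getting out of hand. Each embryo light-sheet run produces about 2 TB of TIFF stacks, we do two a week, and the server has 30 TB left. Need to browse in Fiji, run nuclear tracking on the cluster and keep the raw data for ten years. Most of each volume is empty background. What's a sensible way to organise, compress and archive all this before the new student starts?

I would convert every run to chunked, multiresolution OME-Zarr with lossless compression, keep only active projects on the server, and archive to tape. At 4 TB a week you have about seven weeks left, so request archive space now, budgeting for 200 TB a year before compression.

Start with Blosc Zstd at level 3 to 5 with bit shuffling, and chunks of about 64 by 256 by 256 voxels. Expect roughly two to threefold compression, because background noise compresses poorly. Fiji can browse this through BigDataViewer or MoBIE, and cluster jobs can read it in parallel. Test one run through your tracker first. BigDataViewer HDF5 is a good alternative if you use Mastodon or have file count limits.

For working copies, crop to the embryo across all timepoints and set the surrounding background to a constant, which can save much more. Check that tracking is unchanged, and keep the archived raw pixels untouched.

Store two archive copies in separate places, bundled into large files with checksums and acquisition metadata. Cold cloud storage works if you lack institutional tape, but check retrieval fees. Delete TIFFs only after verifying pixel equality and testing a restore.

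Give each run a dated ID, folders for raw, processed and tracking data, and a row in a shared index. Script the whole sequence so the student inherits one command.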